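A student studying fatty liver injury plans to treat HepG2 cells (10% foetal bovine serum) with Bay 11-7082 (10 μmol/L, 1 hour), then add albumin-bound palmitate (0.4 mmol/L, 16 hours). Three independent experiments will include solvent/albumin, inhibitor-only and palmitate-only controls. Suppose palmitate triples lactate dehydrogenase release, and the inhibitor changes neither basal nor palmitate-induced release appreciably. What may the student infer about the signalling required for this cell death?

I first wonder whether the inhibitor is still working when the cells are dying. Bay 11-7082 suppresses IκBα phosphorylation and hence NF-κB activation, but it reacts with thiols, so serum and the albumin carrier can consume it. However, it gets an hour's head start before the carrier arrives, and it modifies its targets covalently, so inhibition outlasts the free compound. Ten micromolar is also a normal working concentration in serum. Some recovery through new protein synthesis is plausible over 16 hours, but to conceal an essential role, activity would have to return early and fully enough for death to catch up completely. I would expect even partial or temporary inhibition to dent a threefold rise, although a small contribution could be missed.

Next I ask whether the comparison hides two opposing effects. The inhibitor has other targets, and its own toxicity might offset some protection. The inhibitor-only wells show no extra release, which argues against that. They do not perfectly represent fat-stressed cells, which could be more vulnerable, but toxicity appearing only with palmitate would have to match the protection closely. I have no reason to favour that coincidence. Serum lactate dehydrogenase and the carrier are shared across the relevant wells, so their background should cancel in the differences.

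I would let the student infer that palmitate-induced death in these HepG2 cells probably does not require Bay 11-7082-sensitive signalling, including canonical NF-κB activation, at this dose and time. That does not mean palmitate fails to activate NF-κB, nor does it identify the pathway that kills the cells. The direct finding is that the inhibitor did not protect, and showing reduced nuclear p65 or target-gene induction early and late in the exposure would support stating NF-κB independence more firmly.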